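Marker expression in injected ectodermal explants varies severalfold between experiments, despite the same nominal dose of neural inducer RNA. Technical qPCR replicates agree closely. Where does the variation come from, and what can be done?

The likeliest source is the embryos themselves, followed by how much active RNA they actually receive. Tight technical replicates only clear the qPCR step.

Clutches differ in responsiveness, and severalfold differences in induction are common. Run every condition on siblings, including uninjected caps, whole embryos and a fixed positive control such as noggin.

Delivered dose varies with the needle and RNA batch, and near threshold a small difference has a large effect. Calibrate each needle by measuring drops in oil, and recheck during the session. Make one large batch of capped RNA, check it on a gel and freeze single-use aliquots at −80 °C. Coinject a fluorescent tracer and discard poorly labeled embryos. Run a threefold dose series and work just onto the plateau, unless you need a submaximal response.

Dissection and timing come next. Cut equally sized caps at stage 8 to 9, avoiding the marginal zone, and pool 10 to 15 per sample. Hold the temperature constant and harvest by sibling stage. Check for mesoderm with brachyury at gastrula stages or muscle actin later.

Before injecting again, look at your existing raw Cq values, because the arithmetic may be responsible. Neural markers can be barely detectable in uninjected caps, so a control drifting from 33 to 35 changes fold induction fourfold. If the injected samples are steady relative to the reference gene, simply express results relative to whole embryos. Use two references, such as odc1 and eef1a1, and equal RNA input for reverse transcription.

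To separate the remaining causes, inject three clutches on one day with the same needle and aliquot, collecting three pools from each. Differences between clutches point to the embryos, scatter within them to injection, dissection or extraction, and agreement throughout to RNA or handling that changes between days. If clutch variation remains, analyze ΔCq with clutch as a blocking factor and show each experiment. A consistent effect of variable size is still a sound result.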